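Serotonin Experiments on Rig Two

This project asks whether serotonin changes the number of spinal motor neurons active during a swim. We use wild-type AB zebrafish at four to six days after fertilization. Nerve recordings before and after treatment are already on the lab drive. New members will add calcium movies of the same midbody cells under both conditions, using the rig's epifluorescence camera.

These fish have no marker, so cell identity depends largely on where dye enters. Motor axons within muscle are the likely selective route.

1. Mix 50 µg of Calcium Green-1 AM with 20 µL of Pluronic F-127:DMSO (1:4), then dilute 1:50 in Ringer's. Pluronic helps disperse the dye.
2. Using 0.02% tricaine anesthesia, lift the skin off both midbody flanks and stop there. Uncovering nerves is unnecessary and may cut them, while uncovering the cord may label interneurons.
3. Leave dye on the muscle for all 60 minutes, under foil, because stopping early can leave somata faint. Most local motor neurons should load, with scant sensory labeling.
4. Rinse well to reduce background. Apply 0.1 mM α-bungarotoxin to prevent movement, and remove tricaine so swim commands return before imaging.
5. Confirm your technique with Rhod-2 AM in motor neuron GFP larvae, since Calcium Green overlaps GFP. Look for upward of 80% coverage and roughly 5% of dyed cells lacking GFP. These benchmarks are thinly supported, and their transfer to Calcium Green is assumed.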